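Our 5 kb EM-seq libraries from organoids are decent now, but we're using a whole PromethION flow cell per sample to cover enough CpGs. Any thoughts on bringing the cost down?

I'd first check whether you need all that depth, then barcode and pool. Downsample an existing run to a half, a third and a quarter, and repeat your real analysis. Regional methylation often holds up at 5 to 10x, whereas single CpG or allele-specific calls usually need 20 to 30x or more. For a human genome, 90 Gb of unique mapped sequence gives three samples nearly 10x each.

After that, I'd work through these options:

1. Cut duplicates if they exceed about 20%. More input DNA, pooled independent conversions and fewer PCR cycles make more of your reads useful. If duplicates stay high from 50 ng or less, try denaturing before deamination in about 67% formamide (6.6 µl eluate plus 13.4 µl formamide) at 80 °C for 10 minutes. This probably spares more long strands than the standard 20% at 85 °C, but check conversion and compare duplicates at matched depth.
2. Get more from each flow cell. If you're well below about 80 Gb, check pore occupancy and load by molarity, remembering that 50 fmol at 5 kb is about 160 ng. Keep library back for a nuclease wash and reload when blocked pores accumulate.
3. Use hybrid capture if you mainly care about promoters, enhancers or selected loci. This offers the biggest saving across many samples, but capturing your amplified libraries requires probes designed for converted DNA and a protocol adapted to long fragments. Adaptive sampling is a poor fit for converted 5 kb reads.
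4. Move most samples to short-read EM-seq, or arrays if they're human, when you don't need phasing or repeats. Reserve long reads for a representative subset.
5. Sequence native DNA if you can harvest about 1 µg. You still need the coverage, but you drop conversion costs and PCR duplicates, and coverage is usually more even.

For a typical comparison between conditions, I'd pilot three samples per flow cell with native barcoding, merge counts from both strands of each CpG, and call regions with DSS or dmrseq. At that depth, extra biological replicates generally help more than extra reads. Mix conditions on each flow cell to avoid confounding, and check barcode balance early so that you can top up weak samples at the reload.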